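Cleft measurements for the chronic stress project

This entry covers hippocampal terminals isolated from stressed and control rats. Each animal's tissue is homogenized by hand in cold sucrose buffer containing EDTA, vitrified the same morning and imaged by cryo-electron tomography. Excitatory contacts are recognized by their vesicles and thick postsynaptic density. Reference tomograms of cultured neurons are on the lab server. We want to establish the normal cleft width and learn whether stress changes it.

1. Freeze the supernatant from a 10-minute spin at 800 g. This retains terminals with sealed postsynaptic compartments alongside those with open membrane patches, giving each animal a control that shares its age, buffer and imaging conditions.

2. Acquire both kinds, allowing for considerable scatter. Open contacts can run about 30% wider than intact synapses, at around 40 nm, whereas sealed ones tend to stay within a nanometer or two of intact.

3. Classify every contact before measuring it, blind to treatment. This step matters most. Follow the postsynaptic membrane through all slices, and enter "sealed" if it closes, "open" if it has free edges, or "uncertain" if you cannot tell. Do not judge by the density or vesicles, because both can look normal beside a widened cleft.

4. Measure perpendicular distances between bilayer centers, and record that convention. Surface-to-surface values are about 4–5 nm smaller, so rely on the order of the classes more than on the guide figure above.

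5. Summarize each class by animal, and compare stress with control within a class. A pooled mean is approximately 32 + 8f nm for an open fraction f. Going from one-quarter open to three-quarters open would add 4 nm without any effect of stress.

6. Calculate open minus sealed for every preparation. We need to see it repeat, because the widening rests on little evidence, has no established mechanism and may be absent in purified terminals returned to saline. Do not assume that it extends to inhibitory contacts.

7. Measure the intact references identically and compare them with sealed contacts from control rats. If both isolated classes depart from the references, review buffers, tissue source and measurement settings, since membrane opening alone would not explain that.

8. Quote normal width from intact synapses or from sealed contacts that passed step 7. Save open contacts for work on receptors and postsynaptic organization, as they are thinner and less crowded.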